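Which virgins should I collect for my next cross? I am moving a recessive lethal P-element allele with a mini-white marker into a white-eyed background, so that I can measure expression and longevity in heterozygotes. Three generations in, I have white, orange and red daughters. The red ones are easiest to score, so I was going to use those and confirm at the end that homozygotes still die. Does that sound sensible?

Best answer: Breed orange and red separately. You may have two insertions coming apart, and yours could be the paler. Both could be lethal, so your final check would pass either way. After the mothers have laid, test them by PCR across the transposon-gene junction. Continue positive lines until only one pigmented shade appears, then retest. Expression is a poor substitute, because a wrong line can have elevated mRNA and a right one only about a quarter less. Evidence on which shade usually wins is thin, so trust the junction.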